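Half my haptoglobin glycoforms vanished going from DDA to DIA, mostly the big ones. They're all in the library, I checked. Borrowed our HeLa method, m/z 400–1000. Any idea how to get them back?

Raise your precursor range, because the big glycoforms are almost certainly above m/z 1,000 and never get isolated. A 5,000 Da glycopeptide sits near 1,251 at 4+ and 1,668 at 3+. Sort your library by precursor m/z, and the missing ones should fall beyond the cutoff. You'll need to reinject, as the existing files contain no fragment spectra for them.

Set the range from the library, probably about m/z 700 to 1,800, with MS1 to match. Start with 30 to 40 variable windows, narrowest where precursors are crowded, and adjust the cycle time to give eight or so points across each peak.

Copy the collision energies from your successful DDA method too, since HeLa settings may fragment glycopeptides poorly. On an Orbitrap, stepped HCD at 20, 30 and 40% is a good start. Scan fragments from about m/z 150 to 2,000 to catch both oxonium and large Y ions, and check that the analysis software hasn't inherited the HeLa mass limits.

Try one sample and compare it with your DDA list before running the rest. If the cycle is too slow, split the range over two injections, or use scheduled PRM if you only need a few dozen glycoforms. Should no sample remain, you may still get MS1 areas in Skyline, provided the survey scans went high enough.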